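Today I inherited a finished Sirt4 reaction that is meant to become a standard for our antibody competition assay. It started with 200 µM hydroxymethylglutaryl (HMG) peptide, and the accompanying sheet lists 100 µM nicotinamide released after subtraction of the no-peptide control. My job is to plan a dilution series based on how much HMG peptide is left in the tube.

Ordinarily I would subtract nicotinamide from starting peptide and get 100 µM, but that counts every NAD⁺ cleavage as a deacylation. HMG peptide also drives Sirt4 to hydrolyze NAD⁺ unproductively, which a peptide-free control misses. With only about 40% of the release yielding product, I should have nearer 200 − (0.4 × 100) = 160 µM left.

That fraction is too poorly established to define a standard. Before diluting anything, I will quench an aliquot with an equal volume of 0.5% trifluoroacetic acid and measure both peptide forms by calibrated HPLC.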